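When a signal needs both an event and something else, silence can mean that either is missing.

Retinoic acid signalling in chick embryos is mapped by staining for a gene that it switches on. The customary gene stains poorly in the late tailbud, although another target reveals activity there, possibly because different receptor combinations control the two.

Motor proteins on microtubules are often assessed by a diffraction signal from their even spacing. This requires orderliness as well as attachment, so floppy motors seem scarce. Their density in averaged images gives a better measure of coverage.

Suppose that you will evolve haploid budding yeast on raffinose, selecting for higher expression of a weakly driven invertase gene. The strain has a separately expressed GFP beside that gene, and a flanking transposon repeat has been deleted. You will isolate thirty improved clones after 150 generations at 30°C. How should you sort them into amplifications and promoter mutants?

GFP offers a convenient score, but it too needs something else.

| Event | Signal | Added need |
|---|---|---|
| Signalling | Stain | That target responds locally |
| Motor binding | Diffraction | Motors are ordered |
| Amplification | More GFP | Copies include the marker |

Selection doesn't enforce the last need, so sorting by colour could mislabel amplifications as promoter mutants.

In E. coli, deleting a repeat still allows competitive duplications, some of which omit the closest marker. For this yeast locus that is a suspicion to test. Treat raised GFP as support for amplification and unchanged GFP as undecided. Using clones fresh from selection, measure the invertase gene by qPCR against a single-copy locus on another chromosome, with ancestral replicates defining one copy. Sequence each promoter, and leave single-copy clones with ancestral promoters unassigned until you have searched elsewhere.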